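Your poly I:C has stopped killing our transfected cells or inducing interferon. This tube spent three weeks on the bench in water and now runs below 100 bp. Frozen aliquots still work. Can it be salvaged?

No, throw that tube out and use the frozen aliquots. The strands have been cut, most likely by RNase or microbial contamination, and reannealing won't restore their length. MDA5 needs long duplexes, and poly I:C in salt-free water also comes apart more readily, making it easier to degrade. Since the frozen material works, your cells and transfection reagent are fine.

For the next batch, I'd do the following:

- Dissolve it at about 1 mg/ml in sterile, endotoxin-free, RNase-free 0.9% NaCl, because salt stabilises the duplex. Check the datasheet first, as some powders already contain salts and need only water.
- For high molecular weight material, heat to 65 to 70 °C for 10 minutes, then let it cool at room temperature for an hour to anneal.
- Freeze single-use aliquots at -20 °C, or -80 °C for longer storage. Keep the working tube on ice and make dilutions on the day.
- Use filter tips and replace the water that went into the bad tube, in case it was the source of the nuclease.

Before a big experiment, run about 500 ng on a 1% agarose gel beside a good aliquot. A broad smear is normal, at roughly 1.5 to 8 kb for high molecular weight material or 0.2 to 1 kb for low. Don't rely on the NanoDrop, because degraded RNA still absorbs at 260 nm and can even read higher.

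If you need to reorder, buy the same size grade and compare it with your frozen stock at 0.1, 1 and 5 µg/ml transfected, since potency varies between lots. IFNB1 qPCR at 6 hours and viability at 24 hours, with a reagent-only control, will be enough.

Finally, check which experiments used the bench tube and repeat any that matter. It probably lost activity gradually, so weak responses during those three weeks could look like real protection or inhibition.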